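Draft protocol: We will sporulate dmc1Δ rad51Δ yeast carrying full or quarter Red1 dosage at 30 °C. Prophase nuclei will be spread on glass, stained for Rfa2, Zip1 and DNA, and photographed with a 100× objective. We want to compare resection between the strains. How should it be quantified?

Comments: A stain reports its target wherever it sits, so a summed signal can overstate the population of interest. When virus-like particles are dyed, for example, contaminating vesicles can carry nearly all the label.

Here the extra contributors are RPA clumps in DAPI-poor regions. They occur without resection and increase as Red1 falls, so totals should exaggerate resection at quarter dosage. Avoid whole-nucleus Rfa2 as your measure, and proceed as follows.

1. Include rad50S versions of both Red1 genotypes, which make breaks without resecting them.
2. Use their images to define clumps by large area and low DAPI.
3. Score clumps blind in at least 100 Zip1-positive nuclei per strain, measuring chromosomal foci and tracks separately.
4. Determine tract length by hotspot Southern blot.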